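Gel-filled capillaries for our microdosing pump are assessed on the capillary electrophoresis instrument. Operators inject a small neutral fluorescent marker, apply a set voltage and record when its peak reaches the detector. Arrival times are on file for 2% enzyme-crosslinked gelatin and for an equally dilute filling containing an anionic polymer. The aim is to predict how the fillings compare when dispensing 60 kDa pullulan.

1. Inject neutral markers near 3, 10 and 60 kDa into three capillaries per filling, using dosing buffer. One marker cannot represent all sizes, since heavier ones may move half as fast in gelatin and half again as fast in the anionic filling.
2. Convert peak times to apparent mobility with μ = d/(tE), for detector distance d, time t and field E, so runs are comparable.
3. Compare fillings at 60 kDa, because opposite trends will not cancel on division.
4. Confirm the pattern for each recipe, as the evidence is sparse and experience elsewhere differs.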